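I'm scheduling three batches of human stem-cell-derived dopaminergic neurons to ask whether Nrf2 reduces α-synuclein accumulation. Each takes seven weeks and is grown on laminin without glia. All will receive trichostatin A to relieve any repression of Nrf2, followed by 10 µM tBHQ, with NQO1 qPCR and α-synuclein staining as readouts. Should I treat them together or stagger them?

Your calendar commits every batch to an inducer that can damage the cells it is meant to protect. If that damage increases the quantity you hope to reduce, successful induction can look like biological failure in every repeat.

In de-repressed mouse cortical neurons, 10 µM tBHQ can switch on Nrf2 targets without lowering α-synuclein. Its own oxidative stress may be responsible, though this hasn't been shown. Nanomolar CDDO-TFEA is less stressful there at equal activation, and does lower the protein. For your cells this is only grounds for suspicion, but NQO1 wouldn't warn you, and three misleading negatives would be expensive.

Stagger them, and use part of the first batch to select the activator. Give 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA for 8 hours. Match Nrf2 activation by SRXN1 in separate human astrocytes, since repressed neurons may not respond. Compare the stress gene JUN in your neurons, and their survival at 24–48 hours. CDDO-TFEA is also an electrophile, so its mouse window may not transfer. Leave enough time to identify an active dose with neither harm before the second batch matures.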